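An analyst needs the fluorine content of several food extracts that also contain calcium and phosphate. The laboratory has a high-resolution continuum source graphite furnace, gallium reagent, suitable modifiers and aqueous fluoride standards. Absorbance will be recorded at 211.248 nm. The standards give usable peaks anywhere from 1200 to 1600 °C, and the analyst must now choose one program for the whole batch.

Question 1: How should the vaporization temperature be chosen?

Answer: The analyst should plot signal against temperature from 1000 to 1600 °C for both standards and extracts. GaF absorption normally climbs steeply until about 1200 °C and then falls slowly. The right setting lies just past that peak, typically at 1300 °C.

Question 2: Why not use 1600 °C to be sure that calcium salts release their fluoride?

Answer: Excess gallium and modifiers already make GaF efficiently at the cooler setting. Further heating probably atomizes calcium, which then competes for fluorine because CaF is almost as strongly bonded as GaF. Expect to lose about a fifth of the response. Heat also intensifies phosphate's overlapping spectrum, which inflates readings. Clean standards reveal neither problem.

Question 3: What still needs checking at 1300 °C?

Answer: Support for these magnitudes is narrow, so recovery should be tested with and without each interferent at its expected concentration. Phosphate can still bias results upward. Standard addition corrects only sensitivity changes, so persistent structured background requires further dilution.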